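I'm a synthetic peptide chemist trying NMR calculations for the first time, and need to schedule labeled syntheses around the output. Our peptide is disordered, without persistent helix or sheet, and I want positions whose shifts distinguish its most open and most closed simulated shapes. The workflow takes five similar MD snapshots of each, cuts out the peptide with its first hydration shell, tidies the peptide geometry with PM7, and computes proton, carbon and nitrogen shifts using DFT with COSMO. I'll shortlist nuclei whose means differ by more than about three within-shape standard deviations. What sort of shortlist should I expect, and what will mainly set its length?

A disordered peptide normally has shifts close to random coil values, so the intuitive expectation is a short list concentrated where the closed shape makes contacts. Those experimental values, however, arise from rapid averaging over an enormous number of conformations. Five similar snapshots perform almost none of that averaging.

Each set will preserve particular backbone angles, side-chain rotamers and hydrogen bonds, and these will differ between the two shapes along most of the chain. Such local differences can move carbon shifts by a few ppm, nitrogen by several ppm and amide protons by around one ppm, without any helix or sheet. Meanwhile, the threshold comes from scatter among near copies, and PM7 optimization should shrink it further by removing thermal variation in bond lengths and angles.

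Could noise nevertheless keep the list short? The snapshots match only in the peptide. Each freezes a different hydration shell, which neither PM7 nor COSMO averages. One water hydrogen bond can move a shift about as much as those conformational differences do. A real sample averages this away, but here it enters the standard deviation, which the cutoff then triples.

The likely result is a very short list, set mainly by water scatter, which could wrongly suggest that the shapes are indistinguishable. Before scheduling syntheses, relax the peptide inside its frozen shell, delete the waters, and recompute with COSMO alone. Absolute amide proton shifts will worsen, but constant offsets cancel between shapes.

Results differ between laboratories, so compare both versions. If the scatter shrinks while mean differences persist, water was hiding candidates. If it stays, peptide geometry is the likelier source. Limited experimental evidence, rather than deduction, adds that most nuclei still fail and atom type does not predict which pass. Screen them all, and favor positions that an empirical predictor such as SPARTA+ also flags.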